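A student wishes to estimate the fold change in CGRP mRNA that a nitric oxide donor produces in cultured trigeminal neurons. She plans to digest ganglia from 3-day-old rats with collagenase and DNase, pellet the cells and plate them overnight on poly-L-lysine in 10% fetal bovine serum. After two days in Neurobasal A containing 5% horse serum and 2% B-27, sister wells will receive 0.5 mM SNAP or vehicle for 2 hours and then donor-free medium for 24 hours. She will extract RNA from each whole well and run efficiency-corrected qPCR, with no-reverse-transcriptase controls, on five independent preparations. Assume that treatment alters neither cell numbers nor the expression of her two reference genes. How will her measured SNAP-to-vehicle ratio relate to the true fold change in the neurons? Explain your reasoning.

Her measured ratio should estimate the true neuronal fold change, since qPCR compares CGRP mRNA in treated and control wells from the same preparation.

What could undo this is that the cultures are mixed. Nothing in the protocol removes satellite glia, Schwann cells or fibroblasts, and serum encourages them to grow. CGRP mRNA comes essentially from neurons, whereas every cell contributes reference transcripts, so the normalized CGRP level in each well will be lower than in pure neurons.

However, that dilution would distort the ratio only if it differed between treatments. Sister wells start with the same cell mixture, and SNAP changes neither cell numbers nor reference expression. If neurons supply, say, one fifth of the reference RNA, a threefold induction raises the normalized signal from 0.2 to 0.6, which is still threefold. Differences in purity between preparations also cancel when each is compared with its own vehicle control.

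The measured ratio will therefore match, within experimental error, the fold change in the neuronal population's CGRP mRNA 24 hours after treatment.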